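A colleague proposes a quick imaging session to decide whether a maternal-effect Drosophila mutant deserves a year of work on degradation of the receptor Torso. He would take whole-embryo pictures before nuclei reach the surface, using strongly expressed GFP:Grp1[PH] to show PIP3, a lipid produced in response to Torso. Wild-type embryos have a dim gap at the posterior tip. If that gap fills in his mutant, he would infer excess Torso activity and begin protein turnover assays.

Postpone the turnover assays until he has a readout that distinguishes too much Torso from none. In early Drosophila embryos, the gap fills in gcl mutants, which lack a protein that targets Torso for degradation. Yet torso mutants also show posterior signal with this strongly expressed sensor. His picture could send him in exactly the wrong direction.

He should measure the posterior buds that later become germ cells. Add a histone marker, mount embryos posterior end down, and record stacks every 30 seconds across the 300 seconds leading to cycle 10 metaphase. Segment the buds, divide raw mean membrane intensity by mean cytoplasmic intensity with nuclei excluded, and average within each embryo.

Include torso mutants, which read low at that metaphase, and gcl mutants, which read high. The baseline must be true wild type, since gcl heterozygotes are elevated too. His mutant's timing could differ, so a pilot should cover the whole time course. Pursue the degradation idea if its buds read above wild type.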